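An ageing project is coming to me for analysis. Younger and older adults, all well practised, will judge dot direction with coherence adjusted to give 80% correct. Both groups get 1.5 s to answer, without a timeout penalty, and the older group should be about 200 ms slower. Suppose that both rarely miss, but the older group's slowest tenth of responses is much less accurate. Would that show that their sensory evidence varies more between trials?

I'd be comparing two groups at different distances from the same familiar cutoff. People may trade certainty for completion as a cutoff nears, so whoever works closer to it can look less capable while following the very same rule.

The older group's slowest tenth will lie nearer 1.5 s, where choices probably rest on very little evidence. A model with fixed bounds would have to put the extra errors down to drift variability, and I might announce a sensory deficit that isn't there.

That result alone wouldn't show it. A window needs no penalty to erode the evidence people require, and accuracy can sink gradually to about chance at its end while omissions stay rare. The literature is divided, and I can't assume that both ages behave alike, so I'll check each separately. I'll tally omissions, fit each person's single-trial accuracy against response time with a piecewise logistic curve, and compare group intervals at 1.5 s itself. Then I'll fit models with fixed and collapsing bounds, both with drift variability, and inspect their predicted misses and late accuracy. I'll claim an age difference in variability only if it survives letting the bounds fall.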